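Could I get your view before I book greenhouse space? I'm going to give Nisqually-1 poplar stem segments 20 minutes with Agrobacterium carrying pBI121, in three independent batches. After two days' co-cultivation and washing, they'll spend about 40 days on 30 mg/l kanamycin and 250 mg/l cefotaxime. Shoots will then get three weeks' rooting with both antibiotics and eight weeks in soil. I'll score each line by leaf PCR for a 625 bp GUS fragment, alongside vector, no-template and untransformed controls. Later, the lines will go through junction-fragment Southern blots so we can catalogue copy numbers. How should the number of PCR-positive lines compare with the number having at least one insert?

Let's ask what leaf PCR relies on: any GUS template must come from the plant's genome. In seed-propagated plants, a generation through seed largely leaves Agrobacterium behind. Our poplars are primary regenerants, and cefotaxime can suppress bacteria without eliminating them, so surviving pBI121 could give the same 625 bp band. None of our controls would reveal that.

How often would it change the count? We'd need a shoot with no insert to survive about 40 days on kanamycin, root on it, and then carry enough bacteria in its leaves after eight weeks in soil. Rooting on kanamycin is a demanding filter, and survivors tend to concentrate near the inoculated tissue, far from new leaves. Bacteria on a true transformant don't alter our tally, so we'd expect only occasional false positives.

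We could also get a chimera with too few transformed cells for a Southern signal, but selective rooting should make those uncommon too.

So we should expect the counts to match closely, with all or nearly all PCR-positive lines showing at least one junction fragment, and we can book space on that basis. We'll sample young upper leaves, and run a vir gene PCR on any line where the blot disagrees.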